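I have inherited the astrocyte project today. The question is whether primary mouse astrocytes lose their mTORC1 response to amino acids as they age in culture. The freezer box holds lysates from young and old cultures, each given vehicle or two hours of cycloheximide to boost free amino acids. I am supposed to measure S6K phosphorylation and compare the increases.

Those two hours worry me. Without synthesis, cells may lose NPRL2, part of the GATOR1 brake on mTORC1, so I could mistake brake loss for nutrient sensing. Its roughly 15-minute half-life applies to overexpressed, tagged protein, and I don't know the astrocyte value.

I'll starve fresh cultures of amino acids for 50 minutes, refeed for 10, and measure phospho-T389/total S6K against mock-refed controls. Any further cycloheximide work needs a time course asking whether amino acids and phosphorylation increase while NPRL2 remains intact. The frozen samples tell me only about responses to blocked translation.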